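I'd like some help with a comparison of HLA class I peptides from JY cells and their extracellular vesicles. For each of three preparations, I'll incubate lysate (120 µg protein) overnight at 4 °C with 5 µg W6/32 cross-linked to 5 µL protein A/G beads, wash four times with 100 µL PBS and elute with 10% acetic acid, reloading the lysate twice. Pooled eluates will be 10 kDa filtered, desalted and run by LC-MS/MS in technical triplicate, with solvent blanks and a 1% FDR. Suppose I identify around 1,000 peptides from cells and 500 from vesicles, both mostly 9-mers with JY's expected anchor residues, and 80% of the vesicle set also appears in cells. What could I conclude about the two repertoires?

My first question is whether these are really HLA ligands, because 120 µg is a small input, the PBS washes are gentle, and solvent blanks cannot reveal peptides that stick to beads. Abundant background shared by both samples could inflate the overlap. But to account for it, background would have to supply hundreds of identifications, and degradation fragments would have scattered lengths and no consistent anchors. Mostly 9-mers with JY's HLA-A*02:01 and B*07:02 motifs are strong evidence against that, assuming the search was not restricted to those features. A contaminating minority would not change my reading.

I also wonder whether the small amount of antibody limits recovery. Five micrograms of IgG can bind at most roughly 3 µg of HLA, and somewhat less after cross-linking. That should be ample for the cell lysate, although HLA-rich vesicles might come closer to the limit. Even then, W6/32 recognises assembled class I largely regardless of the peptide, so I would expect reduced yield with little change in composition.

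Sampling depth matters more for how I word the result. JY cells present many thousands of peptides, so both lists are partial and favour abundant, easily detected species. Equal total protein also does not mean equal HLA. I have 400 shared peptides, 100 seen only in vesicles and 600 seen only in cells, and missed detection could readily explain much of those last two groups. It would not manufacture the matches.

I would conclude that the vesicles carry genuine HLA class I ligands with the same length and anchor preferences as the cells, and that their detectable repertoire is largely shared with the cellular one, at 80% of vesicle peptides. This fits vesicles sampling the cell's ordinary HLA pool. The counts alone do not show that the vesicle repertoire is half as diverse, or that the other 20% is selectively sorted into vesicles.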